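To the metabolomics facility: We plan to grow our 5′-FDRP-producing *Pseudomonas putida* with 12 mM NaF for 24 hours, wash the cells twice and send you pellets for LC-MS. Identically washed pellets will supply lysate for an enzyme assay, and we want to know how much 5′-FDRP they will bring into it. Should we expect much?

Reply: You will be measuring what survives a separation, which understates the total whenever some target departs with the waste. Protein chemists meet this when a column selects sugar-bearing proteoglycans and their sugarless fragments wash off early. In cultures like yours, most 5′-FDRP ends up in the medium, possibly through fluoride-damaged membranes, even when growth is normal. Pellets would therefore understate production.

Your question, however, concerns only what the washed cells carry. Product that leaves with the medium never enters your assay, so its amount cannot change the answer. Expect very little, perhaps less than we can quantify, in which case we will report an upper limit. Send the pellets as planned, washed exactly like those for the assay.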